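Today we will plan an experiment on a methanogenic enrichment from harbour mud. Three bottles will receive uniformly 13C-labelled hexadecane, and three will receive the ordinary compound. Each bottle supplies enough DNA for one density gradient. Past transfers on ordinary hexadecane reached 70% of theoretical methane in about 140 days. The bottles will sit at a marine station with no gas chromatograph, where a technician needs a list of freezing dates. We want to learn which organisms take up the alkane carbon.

You may be tempted to write day 140 on all six, since carbon kinetic isotope effects amount to a few percent. Yet cultures like this can run many weeks late on fully labelled hexadecane. You could end up with little heavy DNA, from a community at an earlier stage than its control.

So spread the dates, with the labelled ones later and further apart. Call the usual time T. Freeze controls at 0.9T, T and 1.15T, which means days 126, 140 and 161. Freeze labelled bottles at 1.05T, 1.4T and 1.7T, or days 147, 196 and 238. Day 147 protects you if there is no delay.

Have the technician save a gas sample from each bottle, and from a substrate-free blank, before freezing. Subtract the blank's methane and divide by 12.25 times the moles of hexadecane supplied. Pair bottles by that conversion, whatever their ages, then look for taxa enriched in the labelled heavy fractions.

The evidence for this delay is limited and its cause unknown, so replace these multipliers once you have your own timings.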